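A microbiologist who recovers bacteria of the same sequence type as those given to a mouse naturally assumes that they are the same strain. Yet purchased mice can already carry Staphylococcus aureus indistinguishable at the seven genes examined. Cultures stay positive even if the newcomer never settles.

A chromatin biologist may equally assume that persistent MPP8 binding means that HUSH, the silencing complex containing it, is still in place. But MPP8 also binds independently, and its signal can hold up or rise as HUSH departs. In both cases, something else wearing the label hides an absence.

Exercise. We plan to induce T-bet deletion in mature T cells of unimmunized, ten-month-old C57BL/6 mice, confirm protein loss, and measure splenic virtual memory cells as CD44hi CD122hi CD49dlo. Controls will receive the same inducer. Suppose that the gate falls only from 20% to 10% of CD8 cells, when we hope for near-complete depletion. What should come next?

Solution. The remainder is being named by the very rule whose exclusivity is untested. Any second population that meets the rule and ignores the treatment will resemble surviving target cells.

The gate matches the sequence type or MPP8 signal. Ly49+ regulatory CD8 cells match the resident bacteria or independent binding. They are known to peak around this age and do not appear to require T-bet. If they made up 8% of CD8 cells in both groups, virtual memory cells would really have fallen from 12% to 2%, an 83% loss disguised as 50%.

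Before pursuing a compensating gene, split the gate by Ly49. Laboratories have obtained mixed results, so establish whether this applies to your mice. Stain both genotypes with clone 14B11, setting the boundary with naive CD8 and NK cells. Measure each animal's positive fraction, f, multiply its gate frequency by (1 − f), and report both populations as cells per spleen too.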